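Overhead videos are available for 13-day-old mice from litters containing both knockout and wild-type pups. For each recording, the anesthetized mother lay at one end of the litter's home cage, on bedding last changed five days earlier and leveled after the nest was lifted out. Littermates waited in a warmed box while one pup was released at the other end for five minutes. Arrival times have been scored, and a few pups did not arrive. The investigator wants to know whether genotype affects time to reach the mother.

An arrival time is the sum of the delay before moving and the time spent traveling. On entirely clean bedding, freezing can make the first term swallow the trial, which is the reason for adding soiled home bedding to a fresh test cage. These pups were tested on their own five-day-old bedding. The floor already smelled familiar, so no added mixture or repeat experiment is needed, and ordinary time-to-event analysis applies.

Let T be a pup's arrival time. Recording ends at 300 seconds, so we observe the smaller of T and 300, together with whether arrival occurred. A nonarrival tells us only that T exceeds 300 and is therefore censored.

If n pups have yet to arrive just before a given time and d arrive then, the estimated chance of getting past that time without arriving is 1 − d/n. Multiplying these factors over successive arrival times gives the Kaplan-Meier curve.

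Plot that curve for each genotype. Since siblings share a mother and cage, compare genotypes using a Cox model that accounts for litter, and check its proportional hazards assumption.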